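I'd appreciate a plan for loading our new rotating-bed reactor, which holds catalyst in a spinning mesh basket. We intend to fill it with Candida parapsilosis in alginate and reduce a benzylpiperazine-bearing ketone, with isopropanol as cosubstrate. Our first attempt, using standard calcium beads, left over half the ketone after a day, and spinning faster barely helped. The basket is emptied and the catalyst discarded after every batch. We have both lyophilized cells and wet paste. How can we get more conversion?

Change the setting bath to zinc chloride before doing more work on the reactor. It is easy to regard the gel as inert packaging, yet its ion affects how far this yeast takes a difficult ketone. Fresh zinc beads can beat calcium by a wide margin, piperazine substrates included. They fade sooner when recycled repeatedly, but you discard every charge anyway.

1. For each 4 g of lyophilized cells, dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Once it is cool, add the cells in 20 mL water and mix for an hour. Paste is an untested substitute. If you use it, divide 4 g by its measured dry fraction and subtract the water it brings.
2. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride, and make a reference lot in calcium chloride of the same strength.
3. Allow both to harden for 12 hours, then give them three washes with 50 mM Tris, pH 7.5. Zinc's benefit can survive this full exposure.
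4. Start in shaken vials at 30 °C, with 0.3 g beads per mL of 25 mM Tris, pH 7.0, containing your ketone at 10 mM and 4% v/v isopropanol. Include unentrapped cells with biomass and ketone matched.
5. Assay at 2, 4, 8 and 24 hours and verify enantiomeric excess.
6. Load the basket with a fresh lot of the better beads, check that they withstand rotation, and repeat the time course.

Keep the calcium reference, because this advice comes from sparse data on a single strain and the conditions are unoptimized. Zinc might assist the yeast's zinc-containing reductase or alter diffusion through the gel, but the reason is unknown. Keep the isopropanol too. It lets that enzyme restore NADH directly, whereas glucose depends more on intact metabolism and might change which ion wins.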